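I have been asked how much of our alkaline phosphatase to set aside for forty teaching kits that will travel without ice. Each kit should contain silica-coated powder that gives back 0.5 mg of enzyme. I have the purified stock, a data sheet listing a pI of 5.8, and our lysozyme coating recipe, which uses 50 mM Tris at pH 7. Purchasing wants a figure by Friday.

A figure scaled straight from lysozyme could leave me with forty empty vials. Acidic proteins can give essentially no filterable powder in Tris, probably because they attract anionic silica poorly. I should start with 50 mM glycine at pH 7.4, without Tris or additives, where capture can be nearly complete. Glycine barely buffers there, so I will watch the pH.

Support for this is narrow, so my estimate must wait for 1 mL trials in glycine, Tris, and Tris with 20 mM calcium chloride, each with a protein-free blank. I will add prehydrolysed tetraethyl orthosilicate at 1:50 to 1 mg/mL enzyme, wait an hour, spin at 14,500 × g and wash with water. Capture is 1 − (protein mass in supernatant and wash)/(input mass). Pellet size will not tell me, since magnesium, for instance, can add precipitate while leaving most protein dissolved.

If capture is high, I can provisionally budget 0.27 mg of protein per milligram of powder. Delivering 20 mg then takes about 75 mg of powder, or roughly 22–30 mg of starting enzyme. I will confirm release and activity before ordering.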